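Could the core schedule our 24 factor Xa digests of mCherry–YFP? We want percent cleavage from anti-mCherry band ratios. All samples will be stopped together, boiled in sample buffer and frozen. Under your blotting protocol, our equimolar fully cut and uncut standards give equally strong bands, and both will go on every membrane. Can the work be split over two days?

Digestion won't continue during the wait, because boiling in sample buffer inactivates the enzyme.

Your percentages do rest on comparing a fragment with its parent, which misleads when the two yield different signals per molecule. Free mCherry can be under-detected enough to make cleavage look five to nine times too low, possibly through poor transfer. But that requires a weaker response from the fragment, and your standards establish equal responses under this very protocol.

The ordinary ratio is therefore adequate, and two days is fine. We'll run twelve digests each day, spreading the replicates of each condition across both. For every lane, we'll report the free mCherry signal divided by the sum of the free and intact signals, with no correction.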